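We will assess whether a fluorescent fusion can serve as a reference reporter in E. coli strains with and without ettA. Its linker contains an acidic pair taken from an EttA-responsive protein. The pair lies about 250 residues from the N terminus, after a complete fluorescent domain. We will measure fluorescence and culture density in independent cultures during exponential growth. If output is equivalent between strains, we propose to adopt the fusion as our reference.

The analysis will be a direct comparison of reporter output. Extra precautions are needed when toeprints are used to judge early acidic motifs in purified reactions, where a responsive site can leave no band. That work calls for ATPase-deficient EttA-EQ2 and a neutralised template. Our pair is far from the start, and a shift of only about 20 residues is enough to remove nearly all the effect of one such motif in cell reporters. More decisively, we are measuring output itself, so our conclusion does not depend on catching a ribosome at the pair.

For each culture, we will subtract the medium blank, divide fluorescence by density, and subtract the corresponding value for the same strain without a reporter. We will estimate the ratio of deletion-strain to parental output, with a confidence interval based on independent cultures. The acceptable range will be fixed before data collection.

If the interval falls within that range, we will accept the result as it stands and adopt the fusion, with no toeprinting or EQ2 experiment.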